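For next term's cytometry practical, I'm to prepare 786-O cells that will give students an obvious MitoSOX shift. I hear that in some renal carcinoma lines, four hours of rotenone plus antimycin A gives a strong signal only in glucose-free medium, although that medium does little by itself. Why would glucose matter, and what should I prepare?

The reason isn't settled. Glucose might sustain antioxidant defenses or alter how cells take up and report the dye. The extra signal does depend on mitochondrial superoxide, since SOD2 overexpression nearly erases it in one line at minimum. I mustn't teach that flat means no superoxide.

As the effect isn't seen in every lab, I'll rehearse with four hours of vehicle or inhibitors, with and without glucose, comparing medians within each medium after excluding dead cells. The class gets glucose-free controls unless ordinary medium shifts clearly in rehearsal.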